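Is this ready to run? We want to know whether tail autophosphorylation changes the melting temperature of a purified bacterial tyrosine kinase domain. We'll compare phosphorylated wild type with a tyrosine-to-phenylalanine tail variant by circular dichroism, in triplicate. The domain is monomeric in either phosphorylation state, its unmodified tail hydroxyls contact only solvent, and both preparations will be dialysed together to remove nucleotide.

Leftover ATP could stabilise one sample, but your shared dialysis deals with that.

The design does resemble a risky one, in which a residue is replaced to remove one function and takes a structural role with it. The combined effect is then mistaken for that of the first. In oligomeric Wzc-like kinases, phenylalanine can even imitate phosphorylation, probably because the unmodified hydroxyl holds a neighbouring subunit and either change releases it. There, the direction has to come from kinase and phosphatase mutants with intact tails.

That problem needs a hydroxyl that is holding something. Your domain has no neighbouring subunit, and its hydroxyls face only solvent, so there is no such contact to lose. Phenylalanine is a reasonable stand-in for the unphosphorylated residue. Run the triplicates as planned, at equal protein concentrations and heating rates, and compare the fitted midpoints.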